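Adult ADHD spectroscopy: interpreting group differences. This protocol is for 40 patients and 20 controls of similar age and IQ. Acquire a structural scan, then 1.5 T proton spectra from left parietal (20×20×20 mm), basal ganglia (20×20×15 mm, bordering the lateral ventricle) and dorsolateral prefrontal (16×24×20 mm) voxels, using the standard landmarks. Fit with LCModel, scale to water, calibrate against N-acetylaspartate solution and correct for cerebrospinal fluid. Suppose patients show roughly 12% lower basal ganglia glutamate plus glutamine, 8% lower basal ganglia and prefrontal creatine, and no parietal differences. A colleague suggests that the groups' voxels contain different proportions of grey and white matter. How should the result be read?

Grey matter contains more creatine and glutamate plus glutamine than white matter, and correcting for cerebrospinal fluid leaves that contrast intact. However, even if grey matter holds twice as much glutamate plus glutamine, a 12% deficit requires a voxel's grey fraction to fall from roughly 70% to 50%. The creatine deficit needs a similar shift. With standard landmarks and the subtle anatomical differences of adult ADHD, group averages should differ by only a few points, giving roughly 1–3% changes.

The reference steps also deserve a look. The N-acetylaspartate solution supplies a common factor that cancels between groups. Ventricular fluid adds water without appreciable metabolites, but that is corrected. Different tissue water content or relaxation would move all metabolites together, which N-acetylaspartate and choline would reveal, and an 8–12% shift is unlikely in structurally normal tissue.

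The result is best read as regionally lower basal ganglia glutamate plus glutamine and lower basal ganglia and prefrontal creatine, with tissue composition a minor contributor at most. Segmenting the existing scans can confirm this for the colleague. Creatine ratios should be avoided, and the combined signal at 1.5 T cannot be assigned specifically to glutamate or neurotransmission.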